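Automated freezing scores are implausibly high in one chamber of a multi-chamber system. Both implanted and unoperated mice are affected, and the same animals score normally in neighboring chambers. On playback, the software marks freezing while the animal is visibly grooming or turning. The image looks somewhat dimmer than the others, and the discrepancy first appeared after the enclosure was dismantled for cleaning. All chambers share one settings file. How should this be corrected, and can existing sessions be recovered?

Most likely the camera or lighting was disturbed during cleaning. Most scoring programs count changing pixels, so reduced contrast can push grooming and turning below the shared motion threshold. Restore the image before touching the settings. The sessions should be recoverable, since the movement is visible on video.

Compare a current frame with one from before cleaning, then check these in order:

1. Look for a loose, misdirected or obstructed light, including the infrared source. Uneven dimming or new shadows point here. Also check for a hazy or reversed panel, or a different floor pan.
2. Check whether the aperture, focus, filter or camera position was knocked. Match a neighboring chamber and tighten the locking screws.
3. Check whether reconnecting the camera reset its exposure or gain, which may be stored outside the shared file. Match the others and disable automatic adjustment.

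If nothing is obvious, swap cameras with a good chamber and see whether the fault follows. After the repair, repeat the empty-chamber calibration or background capture, then test a mouse against hand scoring. If the image cannot be matched, give that chamber its own validated threshold or rescore its videos offline.

To recover the sessions, back up the originals and identify everything recorded since cleaning. Have a blinded observer score about ten two-minute clips spanning low and high freezing. Using a copy of the settings, lower the motion threshold to fit half the clips, leaving minimum bout duration unchanged, and test on the rest. Aim for agreement comparable to the other chambers, roughly within five percentage points, since a high correlation can hide a constant overestimate. If grooming and freezing remain inseparable, score by hand. Avoid subtracting a fixed correction, because the error depends on behavior.

Report the rescoring and check whether any group was overrepresented in that chamber. A saved reference frame from each box makes this easy to catch after future cleanings.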